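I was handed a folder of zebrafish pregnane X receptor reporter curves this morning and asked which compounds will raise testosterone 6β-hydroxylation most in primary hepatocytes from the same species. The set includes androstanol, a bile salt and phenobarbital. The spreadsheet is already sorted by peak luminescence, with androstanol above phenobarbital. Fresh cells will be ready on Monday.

I can borrow dose ranges from these curves, but their height order may not survive in liver cells. Hepatocytes might break down steroids and bile salts, though that remains a hypothesis. Nor can I discard phenobarbital just because fish have no constitutive androstane receptor. At millimolar levels, I tentatively expect it to reach twice androstanol's activity.

I'll therefore run 48-hour dilution series around the reporter midpoints, carry phenobarbital up to 3 mM, and monitor viability. My ranking will come from the fitted enzyme maxima.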